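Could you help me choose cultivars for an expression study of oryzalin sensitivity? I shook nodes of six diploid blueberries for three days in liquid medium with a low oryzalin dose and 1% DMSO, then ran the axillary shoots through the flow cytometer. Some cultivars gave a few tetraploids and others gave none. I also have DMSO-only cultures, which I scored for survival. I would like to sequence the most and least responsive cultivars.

Check the ploidy of those DMSO-only cultures before choosing. Shaking with solvent can itself yield tetraploids and mixoploids, even in axillary shoots, so your ranking may not reflect oryzalin sensitivity. This background is poorly known and needs measuring for each cultivar. Provided the controls were handled identically, screen one shoot per surviving node, aiming for at least 60. Subtract control from treated tetraploids per starting node, and put a confidence interval on each difference. Rank on those differences. If no cultivar clearly exceeds its own control, test higher doses before paying for sequencing.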